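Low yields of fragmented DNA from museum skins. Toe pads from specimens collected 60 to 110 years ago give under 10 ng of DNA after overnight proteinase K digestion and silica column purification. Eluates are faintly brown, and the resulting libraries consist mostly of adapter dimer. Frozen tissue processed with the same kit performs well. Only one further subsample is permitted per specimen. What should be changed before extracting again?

The likeliest problem is that the column is discarding most of your DNA. Old toe pad fragments are often under 100 bp, which standard kits retain poorly. I would change the following, in order of priority.

1. Use a purification designed for short fragments. A Dabney-style extraction with MinElute columns and roughly 10 to 13 volumes of guanidine hydrochloride and isopropanol binding buffer works well. Elute twice in 15 to 25 µL of EB with 0.05% Tween 20, using low-bind tubes. Phenol-chloroform followed by this cleanup is a good fallback.

2. Match the library preparation to the input. A few nanograms is enough for a single-stranded method such as the Santa Cruz Reaction, which also recovers nicked molecules. With a double-stranded kit, dilute the adapters about 10 to 25 fold. Skip shearing, use about 1.8x beads, and amplify with a uracil-tolerant polymerase, choosing cycle numbers by qPCR. Gel purify if dimer persists.

3. Reduce inhibitors, since the colour may be melanin or preservative residue. Rinse the pads in ethanol and then buffer before digestion, add a second column wash, and include BSA in the PCR.

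4. Digest completely. Mince the tissue and incubate at 56 °C with about 1 mg/mL proteinase K and 40 mM DTT, adding fresh enzyme for another night if pieces remain.

Before cutting again, run a low molecular weight ladder through both purifications to compare fragment loss. Also spike an existing eluate into a working qPCR, where delayed amplification indicates inhibition. Then trial the whole protocol on expendable skins of similar age, with blanks, away from modern DNA and PCR products.

Try any leftover eluates in the new library preparation too, as they may spare you resampling. When you do extract, purify only half of each digest at first, and freeze the remainder and the flow-through.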